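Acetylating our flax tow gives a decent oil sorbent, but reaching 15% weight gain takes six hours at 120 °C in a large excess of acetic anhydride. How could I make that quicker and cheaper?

My first choice would be to load the tow with potassium acetate as a cheap catalyst and heat it with only the anhydride it holds after draining. A 15% gain consumes only about 36 g of anhydride per 100 g of fibre, so most of yours is acting as solvent.

1. Open the tow well and wash it in hot water with detergent so that it wets evenly.
2. Soak it in 5% potassium acetate for 30 minutes and squeeze it to about twice its dry weight. Sodium acetate also works, though usually more slowly.
3. Dry it thoroughly at 105 °C, because each gram of water destroys nearly 6 g of anhydride.
4. Dip it in anhydride for a few minutes, then press it until it holds 1 to 1.5 g per gram of fibre. Keep the drained liquid for the next batch.
5. Heat it at 120 °C under a condenser in the hood. Start with about 10 g, as there is less liquid to absorb the reaction heat, and run separate portions for 30, 60 and 120 minutes.
6. Cool, wash until neutral and dry before weighing, since leftover salt and acid inflate the gain.

One to two hours is a reasonable target, though your time series will settle it. If the product is patchy, use just enough liquid to cover the packed fibre and reuse it, distilling off the accumulated acetic acid when the rate drops.

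If it's still too slow, try about 1% N-bromosuccinimide in the anhydride for an hour at 100 to 120 °C. N-methylimidazole is also very effective, but makes more sense when time matters more than cost. I'd avoid sulfuric acid, which is fast but readily weakens the fibre.

Test oil and water uptake on every time point, too. If 10% gain performs nearly as well as 15%, stopping early is your easiest saving.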